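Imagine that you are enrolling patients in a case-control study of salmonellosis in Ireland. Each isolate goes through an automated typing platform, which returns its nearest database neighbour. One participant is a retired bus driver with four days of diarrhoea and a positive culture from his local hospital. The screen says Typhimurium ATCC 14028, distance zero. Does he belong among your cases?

Notice the country. Irish laboratories commonly use serovar Nottingham as their control, so 14028 may never have been near his specimen. Ask each handling laboratory what it used, and when.

Descendants of 14028 also live outside laboratories, with indistinguishable core genomes, so zero distance proves neither contamination nor laboratory exposure. Ask him about food, animals and laboratory contact. Look for engineered markers, which indicate laboratory origin, and newly acquired natural plasmids, which favour outside circulation, though usually you will find neither. Keep him provisionally enrolled unless independent evidence indicates contamination.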